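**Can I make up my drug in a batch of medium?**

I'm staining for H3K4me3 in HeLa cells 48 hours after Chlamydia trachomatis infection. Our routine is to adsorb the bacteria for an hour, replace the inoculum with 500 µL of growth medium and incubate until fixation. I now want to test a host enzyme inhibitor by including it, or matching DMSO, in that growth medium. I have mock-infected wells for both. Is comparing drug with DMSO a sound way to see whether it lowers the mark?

Yes, make up the batch. Delivering a drug in fresh medium becomes a concern when it adds a feed partway through infection, around 24 hours, because that alone weakens the later hypermethylation. Yours goes in when the inoculum comes off, a change your routine already includes. The DMSO wells therefore have their normal feeding history, and there is no extra feed to control for.

Match solvent concentrations and volumes, then compare drug with DMSO as planned. Measure inclusion fluorescence as well, since a drug that hinders the bacteria can reduce the mark indirectly.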